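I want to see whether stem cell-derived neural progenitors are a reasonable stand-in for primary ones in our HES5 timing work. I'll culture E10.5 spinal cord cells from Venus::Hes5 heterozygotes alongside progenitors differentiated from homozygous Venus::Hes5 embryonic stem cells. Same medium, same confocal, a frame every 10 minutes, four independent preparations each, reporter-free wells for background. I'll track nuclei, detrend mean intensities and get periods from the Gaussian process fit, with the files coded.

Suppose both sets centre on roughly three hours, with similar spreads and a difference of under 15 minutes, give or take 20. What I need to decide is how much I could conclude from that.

The most obvious mismatch between your preparations is that Venus sits on one allele in the primary cells and both in the derived ones. Besides reporting HES5, the tag lengthens the transcript and could alter protein turnover, both of which feed into the loop's timing. For that to produce a false match, though, it would have to shift the period by half an hour or more, in just the direction and amount needed to cancel a real difference. Both sets have two functional, endogenously regulated copies, and the tagged and untagged proteins in heterozygotes share one feedback loop. A small shift is possible, but a large cancelling one is unlikely. The extra brightness in homozygotes should mainly improve precision.

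The shared handling also does more than keep cells in view. Dissociation disrupts Notch contacts, coating and density affect how those contacts reform, and medium and illumination can alter progenitor state. These can readily change HES5 levels and the fraction of cells oscillating. They are much less likely to force two different clocks onto one period, which depends largely on intracellular delays and turnover. They do mean that your comparison describes cultured cells.

Finally, detrending can make slow noise look periodic, similarly in both sets. That would matter if the cutoff were near three hours or you accepted every fit. With a much longer cutoff and the usual test against an aperiodic model, your ten-minute sampling should resolve this rhythm well.

You could reasonably conclude that the derived progenitors reproduce the primary cells' HES5 period under these conditions, and use them for period measurements. If the 20 minutes is your confidence interval across preparations, you have excluded differences beyond about 35 minutes, roughly 20% of a cycle. That doesn't establish matching amplitude, oscillating fraction or responses to perturbation, so confirm key findings of those kinds in primary cells.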